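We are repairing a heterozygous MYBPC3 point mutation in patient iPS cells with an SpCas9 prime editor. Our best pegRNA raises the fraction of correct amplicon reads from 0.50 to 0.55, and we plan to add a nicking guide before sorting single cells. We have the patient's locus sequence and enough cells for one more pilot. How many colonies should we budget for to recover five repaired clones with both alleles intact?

Most people would take the nearest convenient NGG nicking guide and divide five by the correction it gives. But that guide can also damage the healthy allele, so consider how the reads arise.

Simultaneous nicks on opposite strands promote indels. A guide matching only the edited sequence (PE3b) acts mostly after editing, separating the nicks in time. It must overlap the edit, which leaves few positions, often none with NGG. SpCas9 also recognizes NAG weakly, so allowing NAG roughly doubles the candidates.

Therefore, scan the edited strand opposite the pegRNA protospacer for both PAMs. Keep guides whose 20-base protospacer is changed, ideally near the PAM, or whose PAM is created. Pilot these before ordinary NGG guides. NAG support is thin, so demand improvement over the pegRNA alone. Measure indels too, especially since your healthy allele already matches the repaired sequence.

Correction is c = (treated − 0.50)/(1 − 0.50), using correct, indel-free read fractions. Budget more than 5/c colonies to cover chance and indels, and genotype both alleles.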